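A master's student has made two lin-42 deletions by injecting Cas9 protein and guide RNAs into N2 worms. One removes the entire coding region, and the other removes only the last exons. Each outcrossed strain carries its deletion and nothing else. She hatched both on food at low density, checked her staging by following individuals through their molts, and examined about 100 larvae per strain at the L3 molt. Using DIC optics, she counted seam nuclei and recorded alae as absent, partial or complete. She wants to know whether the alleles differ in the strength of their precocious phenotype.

**Question 1. When can an alae comparison reflect the tools used to see the cells?**

It can when a strain carries an integrated multicopy hypodermal reporter. In lin-42 null animals, scm::gfp can nearly abolish precocious alae and mlt-10::gfp can greatly reduce them, while elt-5::his-24::mCherry appears to spare them. Penetrance therefore transfers between marked and unmarked strains only after that particular reporter has been tested.

**Question 2. Does this student need such a test?**

No. Her strains carry only their deletions, and she found the seam nuclei by DIC. There is no reporter to interfere, and feeding and staging were matched, so she can take her scores at face value.

**Question 3. How should she compare the alleles?**

She should run Fisher's exact test on any alae versus none, and again on complete alae versus all other animals. Both comparisons matter, because two alleles can produce alae equally often yet differ greatly in completeness. Her sample pins down each fraction to within about ten percentage points, and she can report the results as usual.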